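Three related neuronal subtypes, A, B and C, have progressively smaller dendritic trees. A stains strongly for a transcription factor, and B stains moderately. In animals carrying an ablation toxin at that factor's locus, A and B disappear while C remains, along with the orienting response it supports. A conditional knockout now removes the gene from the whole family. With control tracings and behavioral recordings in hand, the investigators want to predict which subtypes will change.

Let x be a cell's expression level. Suppose that toxin output rises with x and kills above a threshold T. Survival then establishes x < T, whereas assuming that C has nothing to lose requires x = 0.

Now let tree size be f(x), increasing with expression as the subtype ranking suggests. Deletion changes size by f(0) − f(x). This can be negative anywhere between zero and T, because the level needed to kill need not match the level needed to shape dendrites. C's normal size is therefore no lower bound, and its orienting response may deteriorate as it shrinks.

The decisive unknown is x. Estimate it in identified control C cells as mean fluorescent in situ hybridization intensity minus background, verified against knockout tissue. If it is positive, predict smaller trees and less accurate orienting. Compare matched regions, count cells, and score response precision. If sensitive assays detect nothing, the argument lapses.

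This model has narrow empirical support, so obtain magnitudes from pilot animals. Only deletion confined to C can locate the cause there.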